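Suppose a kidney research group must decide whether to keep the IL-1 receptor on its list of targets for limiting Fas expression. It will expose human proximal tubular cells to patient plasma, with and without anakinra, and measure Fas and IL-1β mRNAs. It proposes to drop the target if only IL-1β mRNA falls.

**1. Would that pattern justify dropping it?**

No. Even with IL-1β as the stimulus, anakinra can lower IL-1β mRNA about tenfold while Fas stays induced, probably because weak residual signaling saturates Fas.

**2. How should the dose be chosen?**

Measure Fas across IL-1β dilutions. Using ligand that fully induces Fas and covers the plasma exposure, look for a nontoxic anakinra dose that brings Fas near baseline. Higher doses are not proven to achieve this.

**3. What if none does?**

Call the negative result inconclusive and keep the target listed.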